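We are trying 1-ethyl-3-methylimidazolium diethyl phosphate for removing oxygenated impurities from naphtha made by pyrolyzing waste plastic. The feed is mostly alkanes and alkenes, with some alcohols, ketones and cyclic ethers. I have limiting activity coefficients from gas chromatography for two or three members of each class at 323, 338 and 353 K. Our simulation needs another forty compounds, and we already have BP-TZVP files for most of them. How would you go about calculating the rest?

I would hold off on using those files for everything. In diethyl phosphates, COSMO-RS at BP-TZVP tends to put hydrocarbons too low and alcohols about threefold too high, which would distort the selectivity you care about. Switching wholesale to BP-TZVPD-FINE could leave your alkanes ten times too high and your alkenes around five times too high.

My provisional choice is the least expensive level, BP-SVP-AM1, for the hydrocarbons. It usually gets nearest, while still falling short. For your alcohols, ketones and ethers, FINE is likely to be best. That guidance applies most directly to pyrrolidinium and morpholinium salts, and reports from different labs disagree, so test it on your imidazolium liquid as follows.

First, build three sets of files for both ions and your measured solutes, one for each parametrization. The BP-SVP-AM1 set requires BP/SVP COSMO single points on AM1 geometries, so your TZVP files cannot stand in for it.

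Second, check the mole fraction convention. Your measurements count an ion pair as one unit. Predictions that count the ions separately must be multiplied by 0.5 exactly once, by either you or the software. Otherwise you may select the wrong level.

Third, tabulate ln(predicted/measured) by chemical class and level. Its average shows the direction of the error. Run the remaining compounds in each class at whichever level gives the lowest root mean square. Avoid deciding on percentage error, which caps the penalty for low values at 100%, or on solute ranking, which looks convincing at every level.

Fourth, use your three temperatures to check the slope of ln γ∞ versus 1/T. A reasonable value at one temperature can come with a reversed trend.

Finally, enter measured coefficients wherever possible, and vary the predicted ones in the simulation by their remaining bias, allowing about twofold or more for hydrocarbons. Repeat the comparison if you change the anion or update the parametrization.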